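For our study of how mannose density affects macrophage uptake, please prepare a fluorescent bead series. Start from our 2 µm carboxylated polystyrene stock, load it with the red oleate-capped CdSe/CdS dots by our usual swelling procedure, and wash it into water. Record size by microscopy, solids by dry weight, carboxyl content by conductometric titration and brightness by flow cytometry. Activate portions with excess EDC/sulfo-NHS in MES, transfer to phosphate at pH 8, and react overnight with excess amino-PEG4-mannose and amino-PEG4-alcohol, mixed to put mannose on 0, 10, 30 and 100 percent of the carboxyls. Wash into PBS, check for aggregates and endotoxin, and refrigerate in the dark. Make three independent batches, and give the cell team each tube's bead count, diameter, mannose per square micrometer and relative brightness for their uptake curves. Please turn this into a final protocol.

The cell team will plot uptake against my mannose density, so I need to know what that number rests on. Dot quenching could make a tube look poorly internalized, but brightness measured on the finished beads corrects for that. Aggregates and endotoxin are already checked. The two amines share a linker and should react similarly, so their ratio ought to carry over roughly to the surface.

The absolute density is shakier, because I would be multiplying titrated carboxyls by a feed fraction. Titration may count accessible oleate from the dots, along with polymer acids that a PEG amine cannot reach. Sulfo-NHS esters also hydrolyze at pH 8, so excess amine does not guarantee full conversion. I suspect oleate is the smaller error, but both inflate the estimate. Even a failed coupling could give bright, dispersed, endotoxin-free beads that pass every check, and a flat uptake curve would then look like macrophages ignoring mannose. Titrating again would not settle it, since either amine consumes carboxyls. I need to measure the sugar itself.

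For each of three independent batches, I will swell and load the beads, wash into water, and record size, solids, carboxyls and brightness. I will activate in MES with excess EDC/sulfo-NHS, transfer promptly to pH 8 phosphate, and react overnight with excess amine containing 0, 10, 30 or 100 percent mannose linker. After washing into PBS and checking aggregates and endotoxin, I will refrigerate them in the dark. The addition is to hydrolyze about a billion counted beads per tube in 2 M trifluoroacetic acid at 100 °C for four hours and quantify released mannose by HPLC, with the 0 percent beads as blank and, spiked with mannose linker, as recovery standard. Each tube will go out with its count, diameter, final brightness and measured mannose per square micrometer.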